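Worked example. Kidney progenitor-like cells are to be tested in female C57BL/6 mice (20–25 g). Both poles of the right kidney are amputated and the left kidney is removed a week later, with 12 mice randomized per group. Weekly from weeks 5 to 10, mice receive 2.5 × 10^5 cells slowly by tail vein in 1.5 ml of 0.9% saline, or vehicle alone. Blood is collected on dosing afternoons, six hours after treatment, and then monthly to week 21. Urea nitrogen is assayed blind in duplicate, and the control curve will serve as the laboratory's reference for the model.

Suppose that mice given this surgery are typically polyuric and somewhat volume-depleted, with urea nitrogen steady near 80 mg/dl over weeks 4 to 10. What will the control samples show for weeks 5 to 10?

I need to ask whether a control mouse at sampling resembles the mice that gave the figure of 80 mg/dl. The surgery is the same, but this animal received 1.5 ml of saline six hours earlier. That is 60 to 75 ml/kg, roughly its entire blood volume.

Could that move urea appreciably? Body water is roughly 14 ml, so dilution alone could lower it by up to about 10% while the fluid is retained, and a remnant kidney clears a salt load slowly. These mice are also volume-depleted, so part of their azotemia is prerenal. Restoring volume raises filtration and tubular flow and reduces urea reabsorption. I estimate that their urea pool turns over in several hours, so six hours allows much of the resulting fall to develop.

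I also wonder whether weekly saline could alter the disease itself. A brief expansion once a week is unlikely to change scarring much, and polyuric mice should return to their usual state within a day or two. However, every sample in weeks 5 to 10 is taken inside that brief window.

Does the error cancel? Both groups get the fluid, so their same-day comparison remains fair, although rehydration could shrink a difference. It does not cancel against untreated mice or against the later monthly samples, which follow no injection.

I therefore expect the controls to read consistently below 80 mg/dl in weeks 5 to 10, perhaps 55 to 70 as a rough estimate. Values should rebound once dosing ends, which could be mistaken for progression, and the curve would be a misleading reference for the model. I would draw blood before each injection and reduce the volume to about 100 to 200 μl. If the present volume is kept, paired samples before and six hours after dosing would measure the offset.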